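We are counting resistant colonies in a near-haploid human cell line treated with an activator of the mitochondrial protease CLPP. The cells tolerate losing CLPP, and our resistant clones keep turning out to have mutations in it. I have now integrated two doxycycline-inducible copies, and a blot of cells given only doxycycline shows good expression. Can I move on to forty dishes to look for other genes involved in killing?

Repeat the blot during activator treatment, comparing parental and engineered cells with and without doxycycline, beside untreated controls. Each locus's share under drug is the dosage that counts. If treatment induces endogenous CLPP, mutations there could confer strong resistance, while transgene mutations confer less.

Even good transgene expression may leave colony numbers unchanged, since assembly-defective missense subunits can lock normal ones into dead oligomers. This reasoning rests on limited bacterial evidence, so try a few dishes of both lines first. Expect cells seeded times the parental frequency, and sequence every CLPP copy separately in the survivors.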